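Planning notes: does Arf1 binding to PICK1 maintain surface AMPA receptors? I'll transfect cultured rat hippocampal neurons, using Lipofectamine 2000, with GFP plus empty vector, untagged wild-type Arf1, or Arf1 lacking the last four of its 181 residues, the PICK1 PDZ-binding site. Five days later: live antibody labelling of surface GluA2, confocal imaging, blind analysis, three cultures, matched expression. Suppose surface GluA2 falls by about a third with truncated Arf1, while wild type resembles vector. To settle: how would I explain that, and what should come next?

I first need to explain why a binding-deficient protein would do anything when endogenous Arf1 is still present. An inert protein should resemble vector, so the truncated one must be interfering. If it still uses Arf1's exchange factors and membrane sites, it can take the place of endogenous Arf1 while failing to engage PICK1. Excess wild type would do both jobs, which fits its lack of effect.

Could removing four residues instead damage Arf1 more generally? That would matter, because disturbed Golgi traffic could also lower surface GluA2. But membrane attachment depends on the myristoylated N-terminal helix, and most effectors bind the switch and interswitch regions. The deletion leaves these and the nucleotide-binding motifs intact, and there is no tag to interfere. To explain a one-third loss, it would need to cause a substantial defect from a short terminal tail, which seems considerably less likely than loss of the known PDZ interaction. Matched wild-type expression also argues against simple Arf1 overload.

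My working explanation is therefore that truncated Arf1 acts as a dominant negative for PICK1 regulation, and that Arf1 binding normally helps maintain surface GluA2. PICK1 inhibits Arp2/3-driven actin assembly and promotes AMPA receptor internalization, so releasing it from Arf1's restraint would plausibly lower surface receptor. The staining alone would not distinguish faster internalization from slower return.

Next I would test whether PICK1 knockdown abolishes the mutant's effect, and whether shRNA-resistant wild type rescues Arf1 knockdown while the truncation fails. Alongside that, I would confirm lost PICK1 binding with retained GTP-dependent binding to an effector such as GGA3, and normal localization. Total GluA2 staining and antibody-feeding assays of internalization and recycling would then show which trafficking step has changed.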